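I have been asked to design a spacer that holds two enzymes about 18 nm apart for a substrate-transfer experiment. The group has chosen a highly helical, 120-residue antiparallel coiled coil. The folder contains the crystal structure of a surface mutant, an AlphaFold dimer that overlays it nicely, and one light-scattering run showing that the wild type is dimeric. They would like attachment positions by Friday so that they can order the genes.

Every attachment position depends on this dimer being 180 Å long in solution, and I cannot find a measurement of that. If each chain doubled back, I would have a four-helix bundle with identical mass and half the reach. The overlay does not exclude this, since competing packings are close in energy and a predictor can favour the same wrong one as a crystal.

I need to do the following before anyone orders genes.

First, I will get masses for the mutant and wild type across a tenfold concentration range, in case the mutation changes the assembly. That also lets me choose a single-species concentration for small-angle X-ray scattering with inline size exclusion (SEC-SAXS).

Then come the two numbers that decide the design. I will read length from the maximum dimension of the distance distribution, P(r), and compare it with the crystal after accounting for missing residues. Taking 1.5 Å per residue, I expect around 180 Å if extended and 90 Å if folded back. Next I will plot ln[qI(q)] against q², where I is intensity and q = 4π sin(θ)/λ. The cross-sectional radius is Rc = √(−2 × slope), using the straight portion with qRc under about 1.3. For a pure, rod-like species, 8–9 Å suggests two helices and 10–14 Å suggests four.

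I will fit each complete candidate against the entire curve and inspect the residuals. A χ² near 1–2 only counts if mass and both dimensions agree too.

If the particle is short and thick, I will build hairpins and refit. Given an extended antiparallel tetramer structure, I could cut it centrally and connect adjacent helix ends with short loops, keeping the core intact. I would check stability in repeated dynamics runs alongside controls displaced by one to eight residues in register. Crosslinking or mutagenesis would have to settle orientation, which determines where the enzymes sit.

I cannot guess the odds, because the precedent is a single scattering-supported model. However, a half-length result would mean choosing another spacer, so Friday's positions must be provisional.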